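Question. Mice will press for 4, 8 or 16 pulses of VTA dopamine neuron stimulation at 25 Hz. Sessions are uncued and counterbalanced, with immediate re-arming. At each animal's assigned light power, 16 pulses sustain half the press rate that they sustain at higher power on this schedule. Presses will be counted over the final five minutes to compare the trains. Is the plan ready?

Model answer. Freely available reward raises the possibility of a saturated response, which makes unequal inputs look equal. Strong chemical stress similarly hides a delay in cells' assembly of stress granules, probably by overriding a supporting factor. In some mouse setups, though labs differ, immediate re-arming leaves these three trains near one pressing ceiling, and a 1 s lockout separates them.

That concealment requires animals to be pressing near their limit, so check the rates. Here even the longest train supports only half of what the same mouse can do on the same schedule. Pressing speed therefore cannot be forcing the trains into a tie. Run the plan with immediate re-arming at the assigned powers, and compare counts within animals.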